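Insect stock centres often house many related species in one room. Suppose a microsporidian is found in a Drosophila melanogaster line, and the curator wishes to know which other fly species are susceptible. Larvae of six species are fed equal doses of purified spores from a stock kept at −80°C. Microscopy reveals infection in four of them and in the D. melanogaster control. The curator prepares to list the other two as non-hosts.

The four positives are informative, but the two negatives need another test. A highly susceptible control shows only that some infectivity remains. A stored preparation may retain enough for that host and yet fail in a species that it could barely infect when new. Such a loss has been noted in a nematode parasite, although the evidence is sparse and its extent in fly parasites should be checked directly.

Rear larvae of at least two strains of each negative species so that they are ready when spores are purified from living infected flies. Count the spores and feed them that day, without freezing, at the original dose and a higher one. Include D. melanogaster and spore-free food as controls. Score after the normal development period, and examine negatives again later.

List a species infected only in this repeat as weakly susceptible. Otherwise, state that infection was not detected under the conditions used. To validate frozen material for later work, compare equal doses of one batch before and after storage in the least susceptible known host.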